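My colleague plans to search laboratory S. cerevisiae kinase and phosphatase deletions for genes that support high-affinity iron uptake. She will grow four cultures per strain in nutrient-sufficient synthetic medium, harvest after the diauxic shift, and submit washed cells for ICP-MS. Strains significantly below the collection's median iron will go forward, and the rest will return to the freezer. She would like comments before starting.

The selection rule needs changing, because it could send even fet3Δ and ftr1Δ back to the freezer. Grown this way, they show no significant iron loss, but carry up to twice the usual molybdenum. Cutting off their pathway's copper by deleting CTR1 raises Mo twofold or more.

She should supplement the medium with 0.52 μM Mo and wash four times each with 1 μM EDTA (pH about 8) and deionized water. After adjusting for biomass and plate, she should advance anything with high Mo, low Fe or low Cu at a 5% false discovery rate. How this compares with other discovery methods remains open.

The extra Mo probably signals too little usable iron, though it could reflect poor respiration generally. Some mitochondrial mutants accumulate it too. She should therefore read chelator sensitivity, iron-regulon induction and rescue by iron or copper alongside glycerol growth with and without those metals.

I recommend going ahead once high Mo alone is enough to earn a strain those tests.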